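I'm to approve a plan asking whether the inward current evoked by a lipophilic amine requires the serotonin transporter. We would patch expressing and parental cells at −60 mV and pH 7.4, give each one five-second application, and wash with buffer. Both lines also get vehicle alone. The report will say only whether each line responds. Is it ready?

Solution-switching artifacts come to mind first, but the vehicle applications cover those. I also notice a permeant compound, and those can hide inside cells and come back during rinsing. With this transporter, that can shrink currents and drag out their decay. Labs differ on this, so anyone measuring size or speed should check, recording at pH 5.5 and switching into saturating blocker, which can remove the entire lag behind serotonin.

To mislead me, though, it would have to affect which line responds. Both the internal inhibition and the reactivation act through the transporter. Neither can create a current in cells lacking it, and a prolonged transporter current is still a transporter current. I'll approve the plan at pH 7.4 with ordinary washes, scoring each line against vehicle.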